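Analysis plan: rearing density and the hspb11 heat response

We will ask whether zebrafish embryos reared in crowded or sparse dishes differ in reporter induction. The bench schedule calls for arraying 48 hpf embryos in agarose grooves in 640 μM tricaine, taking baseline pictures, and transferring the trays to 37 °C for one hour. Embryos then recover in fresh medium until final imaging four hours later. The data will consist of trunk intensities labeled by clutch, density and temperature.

The tricaine used for baseline pictures is still in the trays during heating. Mild heat appears to induce this reporter by driving muscle activity, and anesthesia for that hour is enough to erase the response. Both densities would look unresponsive, and no statistical adjustment could recover the difference.

**Amendment.** Embryos in the primary analysis will remain unanesthetized until final imaging. Unheated siblings will replace baseline pictures, and small wells permitting movement will replace the grooves.

**Groups.** Within each density, we will cross heating or no heating with tricaine or none during that hour, assigning 20–30 embryos to each combination and repeating across clutches.

**Measurement.** We will verify that 37 °C increases twitching in unanesthetized embryos. If this is ambiguous, we will look for higher or more frequent muscle calcium spikes. Four hours after heating, all embryos will be immobilized and imaged laterally, with muscle and notochord pooled.

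**Estimates.** For each density and anesthetic condition, fold induction will equal mean heated intensity divided by mean unheated intensity. The primary comparison is between the two densities' tricaine-free ratios, with uncertainty assessed across clutches. We expect those ratios to exceed one and the tricaine ratios to lie near one. The anesthetic conditions will never be combined.

**Secondary analyses.** Birefringence will be scored separately for damage, as brief heat can induce the reporter in visibly intact muscle. Any chemical follow-up will use fits permitting a bell shape and compare lethal concentrations with the concentration reaching a threshold above control noise, provisionally 1.5-fold. Absent induction will not be taken as proof of normal motor function.

**Limits.** Support for the amendment comes from a single line, anesthetic and heat regimen, so our tricaine groups serve as a local check. Mechanistic conclusions would require independent paralysis. We will not extrapolate to hotter treatments, later readouts or endogenous transcripts.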